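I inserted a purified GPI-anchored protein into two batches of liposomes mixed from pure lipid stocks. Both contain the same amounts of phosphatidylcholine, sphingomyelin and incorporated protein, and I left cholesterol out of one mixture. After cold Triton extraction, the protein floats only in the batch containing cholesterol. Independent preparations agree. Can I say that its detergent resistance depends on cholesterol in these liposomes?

Best answer: Flotation differences arise when lipid composition changes how membranes withstand detergent. When cyclodextrin produces the change, it may remove phosphatidylcholine and sphingolipids even with bulk cholesterol apparently unchanged, and rescue cannot identify the loss. That varies among labs, so check all three classes if you ever use it.

You set the composition by mixing pure stocks, and only cholesterol was omitted. There is no unidentified lipid loss to investigate. Divide buoyant signal by total gradient signal, compare the batches, and report cholesterol-dependent detergent resistance in these liposomes.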